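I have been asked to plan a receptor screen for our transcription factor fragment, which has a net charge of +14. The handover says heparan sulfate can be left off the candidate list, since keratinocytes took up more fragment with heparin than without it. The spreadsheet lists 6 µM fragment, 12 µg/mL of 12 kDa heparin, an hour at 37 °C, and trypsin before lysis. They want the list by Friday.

Before dropping that candidate, I need to know whether this dose could compete. Chains were at 12/12 = 1 µM, giving six proteins per chain. Dividing heparin's roughly 55 charges by 14 suggests room for only four. With protein left over, long chains can build aggregates that cells seem to endocytose readily, so uptake can rise even when entry normally needs heparan sulfate. Trypsin would not remove anything already inside.

I can't settle this by arithmetic, since low doses inhibit in some labs. I'll run 0, 3, 6, 12, 18, 60 and 120 µg/mL. Sites match protein near 18, and a proper competition control starts at about three times that.

I'll also check protein alone and unspun low-dose and high-dose mixtures by dynamic light scattering. Any enhancing dose gets repeated with a 20-residue heparin fragment, and at 4 °C against cold protein alone. Particles, inhibition in the cold and no boost from short chains would together point to aggregate endocytosis.

Heparan sulfate stays on the list until I've tested heparinase-treated cells.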